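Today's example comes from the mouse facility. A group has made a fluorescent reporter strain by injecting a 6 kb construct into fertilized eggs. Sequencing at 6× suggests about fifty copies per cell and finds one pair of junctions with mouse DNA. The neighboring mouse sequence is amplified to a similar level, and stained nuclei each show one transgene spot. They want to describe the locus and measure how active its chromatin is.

Data like these arise when a construct is amplified together with its neighboring DNA, so that every repeat adds more of the same junctions. Now imagine a second array made only of construct, joined head to tail. However long it grows, it touches mouse DNA just twice. Thin sequencing may miss both ends, and the microscope may blend two nearby arrays into one spot. I cannot tell you how common that is in mice, so let us test for it.

First, using matched material throughout, multiply ploidy by construct depth over baseline depth. Repeat for the flank and subtract its unamplified alleles. Surplus construct hints at another array, but a tie settles nothing.

Second, and this matters most, separate the arrangements on a Southern blot probed for the construct. An enzyme that never cuts it checks for free circles. An enzyme that cuts once releases 6 kb pieces from head-to-tail repeats, and predictable junction pieces from alternating repeats. Call the junction share of the signal f. If f were one half, only about twenty-five copies would be alternating.

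Third, look at the molecules by fiber-FISH. Comb the DNA, counterstain it, and give construct and flank different colors. Sort about a hundred construct-positive fibers, and keep those with no flank color, because they are what you are looking for.

Fourth, count the signals along alternating fibers. For continuous stretches, convert length using your calibration, usually 2 kb per micrometer, and divide by six. Breakage shortens arrays, so use the highest counts, remembering that these may come from a minority of cells. Fiber proportions are not copy proportions, and fibers alone will not locate a second array.

Fifth, compare the alternating count with fifty times f and with the flank amplification.

Finally, remember that construct ChIP enrichment averages over all arrays. Judge this locus from junction-spanning fragments and flanking DNA, and compare any fusion transcripts with total reporter RNA.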